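How can a sample receive a treatment that nobody gave it? Glioblastoma cells grown with human platelet lysate can have their interferon defences running before any stimulus is applied. Some unidentified component of the medium activates them, so the supposed resting level reads high.

The human enzyme UDP-glucose dehydrogenase gets its dose earlier. When made in bacteria, it picks up a metabolite resembling its natural inhibitor and keeps it through dialysis, so even "inhibitor-free" assays start sluggishly. Both baselines include an input missing from the written protocol.

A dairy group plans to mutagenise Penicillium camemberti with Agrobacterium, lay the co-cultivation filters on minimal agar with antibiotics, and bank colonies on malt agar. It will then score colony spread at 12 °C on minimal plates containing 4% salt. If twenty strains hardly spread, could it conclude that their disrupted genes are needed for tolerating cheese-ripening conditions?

The implied baseline is growth without supplements, observed only amid other organisms. Whatever the surroundings contribute raises such a baseline and gets credited to the subject.

| Baseline | Unlisted input | Error |
|---|---|---|
| Resting cells | Activator in medium | Resting signal is overstated |
| Uninhibited enzyme | Bacterial metabolite | Lag seems intrinsic |
| Unsupplemented mould | Possibly food from bacteria and untransformed hyphae | Self-sufficiency is overstated |

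The mechanisms differ, but the pattern warns that starvation could be misread as sensitivity to cold or salt.

The conclusion must wait for an auxotrophy test. Comparable selection in Fusarium can yield mutants unable to grow alone on minimal medium. If that happens in Penicillium, nearly all of them would score as hits. Purify the twenty from single spores on rich medium and verify that no bacteria remain. Spot equal numbers of washed spores, with the parent and well apart, on rich and minimal agar at normal temperature without extra salt, and under screening conditions. Read them after about a week. Strains that grow well only on rich agar are candidate auxotrophs, to be confirmed with pooled and then individual nutrients.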